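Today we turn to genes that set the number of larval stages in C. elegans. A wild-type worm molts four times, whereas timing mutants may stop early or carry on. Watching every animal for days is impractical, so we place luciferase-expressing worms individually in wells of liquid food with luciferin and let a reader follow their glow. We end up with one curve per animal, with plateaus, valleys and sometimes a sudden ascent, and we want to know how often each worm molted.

The glow depends on the worm swallowing luciferin. During a molt it stops eating, and the curve sinks until feeding resumes. You might therefore count valleys and blame any sudden ascent on a burst vulva, which does boost the light.

But notice where the ascent falls. After a completed final molt, bursting is plausible. Where a valley should have been, the worm may instead be failing to shed the cuticle lining its pharynx. Call that bursting and you lose a molt, blame the wrong organ, and record a death that may not yet have happened.

To decide, stop the reader and collect those very worms, plus some of the same genotype with ordinary curves. Animals raised on agar may never show the defect. Under Nomarski optics, search the head for old cuticle attached through the mouth plug, and the vulva for escaping tissue. Report a confirmed shedding failure as an attempted molt.

We know this association only from endpoint views of lin-28; lin-46 mutants, and we cannot yet explain the brightness, so verify it in each new strain.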